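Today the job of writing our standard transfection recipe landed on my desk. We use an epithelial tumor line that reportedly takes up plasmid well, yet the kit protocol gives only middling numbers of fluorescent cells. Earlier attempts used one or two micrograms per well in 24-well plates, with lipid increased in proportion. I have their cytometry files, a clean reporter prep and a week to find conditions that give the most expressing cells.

I notice that nobody has looked below a microgram. If uptake is already good, every attempt may have overshot. Some lines, PC-3 among them, detect incoming DNA strongly and express in more cells when given about a tenth of the usual amount.

So my series needs to reach well down: 1, 0.5, 0.25, 0.1 and 0.05 µg, each in three wells. I have two habits to resist. One is shrinking the lipid to preserve the ratio; every well will get the volume we now use for 1 µg. The other is equalizing total DNA with empty vector, which would leave the foreign DNA burden where it started.

On each of the next two days, I will collect percent positive, brightness and live counts. The recipe gets the lowest dose on the plateau.

I cannot assume our line behaves like PC-3, and merely expressing sensors would not settle it. I will measure secreted interferon lambda across the series against lipid alone. Even if it falls as expression improves, I should call the immune explanation likely at most, since I will also have changed the complexes.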